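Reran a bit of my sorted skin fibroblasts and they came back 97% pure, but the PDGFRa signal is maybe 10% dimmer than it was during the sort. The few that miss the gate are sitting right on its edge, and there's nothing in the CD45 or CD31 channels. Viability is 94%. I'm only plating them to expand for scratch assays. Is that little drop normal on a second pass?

Yes, a drop of about 10% is normal on reanalysis. A little antibody comes off or is internalised while the cells sit in collection medium, and the fluorochrome can bleach slightly on its first pass. Cells that were only just inside the gate can also land just outside when measured again, which fits your few misses sitting on the edge.

With 97% purity, 94% viability and no CD45 or CD31 signal, that's a good sort, so go ahead and plate them. Spin at about 300 g for five minutes, resuspend in warm complete medium and seed fairly densely, around 10,000 to 20,000 cells per cm², since freshly sorted fibroblasts recover better with neighbours. Change the medium once they've attached, after a day or two, and use early, matched passages for the scratch assays.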